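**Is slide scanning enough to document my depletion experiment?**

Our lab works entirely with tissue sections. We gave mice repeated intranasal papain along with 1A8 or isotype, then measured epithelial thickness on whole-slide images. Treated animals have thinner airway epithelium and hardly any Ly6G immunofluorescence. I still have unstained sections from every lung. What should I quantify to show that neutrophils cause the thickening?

Quantify eosinophils before anything else. Papain provokes type 2 inflammation, where eosinophils can be Ly6G-positive and vulnerable to 1A8, whichever instrument you use afterward. Your dark Ly6G channel cannot identify the missing cells and may partly reflect epitope masking.

Stain spare sections for major basic protein to find eosinophils. Identify neutrophils by neutrophil elastase and nuclear shape, and count CD4 T cells too. Sample airways blindly, express counts per millimeter of basement membrane, and take percent loss as 100 × (1 − treated density / isotype density). On isotype lungs, co-stain eosinophils for Ly6G beside a section omitting that antibody. Expression varies by model, and microscopy can miss weak staining, so give the counts more weight.

Preserved eosinophils would support your interpretation. If they are reduced, you need an anti-CCR3 cohort with separate isotype controls, showing untouched neutrophils and at least equivalent eosinophil removal. Should thickening persist there, neutrophils are implicated. Should it lessen, missing eosinophils could explain either treatment, and giving 1A8 to an eosinophil-deficient strain is the way to look for an independent neutrophil contribution.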